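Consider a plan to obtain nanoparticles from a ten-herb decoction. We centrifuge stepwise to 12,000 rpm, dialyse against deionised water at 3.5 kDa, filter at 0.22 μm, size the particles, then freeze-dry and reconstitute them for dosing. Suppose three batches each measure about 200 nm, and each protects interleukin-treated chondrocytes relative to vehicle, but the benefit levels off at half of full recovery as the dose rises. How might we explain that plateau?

We first need to distinguish potency from maximum effect. If a preparation simply contains less active material than we think, we need more of it, and the dose-response curve moves to the right. A plateau means that adding more no longer helps, so something else has become limiting.

We sized the particles before freeze-drying, and we might wonder whether they aggregate or break apart on reconstitution. They could, so 200 nm describes the isolate and need not describe what the cells receive. But losing a roughly constant fraction of active particles would mainly shift the curve. If half were lost, for example, doubling the dose would make up the difference. To create the ceiling, the damage would have to make each further addition ineffective or selectively destroy one protective activity. Nothing here points to either, and we need neither to account for partial protection.

The biology readily supplies a ceiling. Interleukin stimulation drives several processes in chondrocytes, including inflammatory signalling, matrix breakdown and reduced matrix synthesis. Constituents that act on only some of these can exert their full effect while the others continue. Uptake or a cellular target can also saturate, and some injury may be irreversible within the assay period. Seeing the same plateau in three batches makes one poor preparation an unlikely cause, although it does not distinguish among these mechanisms. We could separate them by measuring uptake across doses, following inflammatory and matrix markers individually, and comparing pretreatment with delayed treatment.

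Our best reading is therefore that the reconstituted preparation has real but partial efficacy in this model. Its protective action most likely saturates while part of the interleukin-induced damage remains beyond its reach, so raising the dose further is unlikely to bring full recovery.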